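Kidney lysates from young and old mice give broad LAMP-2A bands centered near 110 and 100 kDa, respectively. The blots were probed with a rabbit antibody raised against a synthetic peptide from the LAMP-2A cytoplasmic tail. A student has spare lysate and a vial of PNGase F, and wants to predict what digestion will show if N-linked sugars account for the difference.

A band's position comes from everything the molecule carries:

Apparent mass ≈ polypeptide + N-glycans + O-glycans.

PNGase F removes the middle term. At 0.11 kDa per residue, a mature chain of about 390 residues gives 390 × 0.11 ≈ 43 kDa, plus an allowance for O-glycans. Samples differing only in N-glycans must therefore converge.

Seeing that convergence also requires a surviving epitope. This condition can fail with the rat monoclonal GL2A7, which should be expected to give a blank lane for digested mouse LAMP-2. Experience varies between laboratories, so its users should check their own digests.

Here, however, the antibody recognizes the cytoplasmic tail. That segment carries no N-glycans, so the enzyme leaves it unchanged and the ordinary prediction stands.

Denature each lysate, split it, and incubate one half with enzyme and the other without. Blot all four samples with the same antibody. Expect the mock lanes to retain their original bands and the digests to run around 40-50 kDa. If the young and old products line up, attribute the original gap to N-glycosylation.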